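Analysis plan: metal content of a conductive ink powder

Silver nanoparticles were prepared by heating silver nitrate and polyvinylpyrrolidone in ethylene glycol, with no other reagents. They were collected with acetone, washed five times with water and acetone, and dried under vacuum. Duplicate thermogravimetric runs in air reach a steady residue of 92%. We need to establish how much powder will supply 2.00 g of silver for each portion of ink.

Take the residue as the silver fraction and weigh 2.00 / 0.92 = 2.17 g of powder per portion. This reading would be unsafe after a sodium borohydride reduction, because acetone can collect sodium borate alongside the particles, and that salt remains after heating. Here ethylene glycol is the reducing agent, and no ingredient supplies boron or sodium. Leftover glycol evaporates and the polymer burns away in air, leaving silver. We will therefore report the mean plateau of the two runs as the metal content, with no borate correction.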